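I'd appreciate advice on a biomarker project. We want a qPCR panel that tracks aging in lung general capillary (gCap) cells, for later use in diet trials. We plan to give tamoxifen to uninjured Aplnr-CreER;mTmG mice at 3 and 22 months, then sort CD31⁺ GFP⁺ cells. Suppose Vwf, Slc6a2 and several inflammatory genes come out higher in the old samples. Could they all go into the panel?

Vwf and Slc6a2 stand out because a rise has two possible sources. gCap cells upregulate both in uninjured aged mice, so these genes alone do not prove contamination. However, veins express them too, and in young lungs this driver labels a small arterial and venous minority. Labeling at 22 months is untested, so allow for that minority without assuming the same proportion. Gpihbp1 and Npr3 cannot decide the matter, as labeled veins share them.

Before fixing the panel, locate each candidate in uninjured reporter sections at both ages. Identify veins and arteries by anatomy together with Slc6a2 and αSMA, never by Slc6a2 alone.

Because carryover could shift your score, try CD157⁻ and Kit-high gates, validating purity and yield at each age. The Kit gate may exclude activated gCap cells. Describe the original sort as gCap-enriched Aplnr-lineage endothelium.

Expect Vwf and Slc6a2 to rise in old GFP⁺ capillaries, and build the panel from those two plus the inflammatory genes that rise there with them.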